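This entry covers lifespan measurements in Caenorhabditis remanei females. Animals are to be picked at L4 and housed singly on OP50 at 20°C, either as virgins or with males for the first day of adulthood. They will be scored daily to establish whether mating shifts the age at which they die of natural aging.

1. Budget provisionally for 40–45% dying of old age, since a few spares may fall short. In C. elegans fog-2 females, vulval rupture claims over half of virgins, and internal hatching about half of briefly mated animals.
2. Follow about 30 females per group until death, recording causes. Those rates differ between labs and need checking in another species.
3. Divide the required deaths by each group's fraction dying of old age, because only those deaths count.
4. Start that many plus a margin, as small pilots are imprecise.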